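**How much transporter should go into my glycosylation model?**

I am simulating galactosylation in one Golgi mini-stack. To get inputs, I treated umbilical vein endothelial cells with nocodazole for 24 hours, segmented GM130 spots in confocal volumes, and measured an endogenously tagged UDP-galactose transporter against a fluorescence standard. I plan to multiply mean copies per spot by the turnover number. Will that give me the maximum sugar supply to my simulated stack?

**Best answer**

It could overstate supply about 1.5-fold. In cells treated this way, roughly half the spots appear to be stable pairs of mini-stacks, so your average credits one stack with the transporters of one and a half. Taking the median is no safer, since it can land in either population.

Fix the denominator first. Leave touching pairs joined in your GM130 masks, measure each spot's deconvolved length L, and assign it n = max(1, round(L/l)) stacks. The single-stack length l is around 0.6 μm, though your own electron microscopy value is better. Then calculate, using the same spots in both sums for each cell:

Maximum supply per stack = turnover number × Σ copies / Σ n.

Pairing has not been found consistently across labs, and the 1.5 assumes equal content per stack, so test both. Examine a subset by super-resolution, and see whether n = 2 spots carry twice the signal of singles. If they don't, keep the classes separate. Report your paired fraction, and rerun the model across plausible values of l and the threshold.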